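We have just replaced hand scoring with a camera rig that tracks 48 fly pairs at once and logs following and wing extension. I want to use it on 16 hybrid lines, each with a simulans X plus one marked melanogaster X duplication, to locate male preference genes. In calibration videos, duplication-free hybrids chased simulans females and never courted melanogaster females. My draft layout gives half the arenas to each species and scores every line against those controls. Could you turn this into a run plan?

Courtship of a firmly rejected female can stay at zero even after a male's preference has shifted. Melanogaster females probably present several redundant deterrents that one segment cannot all override, and better tracking cannot recover behavior that never happens. Give their arenas to F1 hybrid females, which carry the melanogaster pheromone 7,11-heptacosadiene but put males off less.

1. Breed the F1 females by confining melanogaster virgins a few hours old with twice as many week-old simulans males.

2. Pilot all three female types with controls and a few lines, checking the tracker's calls by eye. You want F1 females to be courted sometimes, but clearly less than simulans females.

3. Verify that hybrids with the entire melanogaster X rank those two targets the other way round. This shows that the assay still measures the species difference.

4. Assign half of each line's males to F1 females and half to simulans females. Allow roughly 80 males per target per line for 80% power to detect a gap of 25 to 30 percentage points in a panel this size.

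5. Record for 30 minutes, and call a male positive if he courts in at least three of them.

6. Within each line, compute the fraction courting F1 females minus the fraction courting simulans females. Apply Fisher's exact test with Holm correction and look for positive values. Use the other lines as the reference. Carriers may court less than half as often as your controls, so your draft comparison could flag ordinary lines.

7. Retest candidates with simulans females perfumed with the pheromone or with solvent alone. More courtship of the perfumed females supports a changed response to that cue.

Evidence for this design is thin, so let the pilot decide whether to proceed, and try overlapping duplications before trusting a hit. A negative line does not clear its region, since recessive melanogaster alleles stay hidden.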